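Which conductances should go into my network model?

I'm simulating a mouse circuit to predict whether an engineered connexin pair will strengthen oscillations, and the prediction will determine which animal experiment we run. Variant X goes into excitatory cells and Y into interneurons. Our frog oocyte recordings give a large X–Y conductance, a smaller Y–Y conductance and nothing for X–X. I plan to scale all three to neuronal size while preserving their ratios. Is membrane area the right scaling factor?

No single factor can be trusted here, because your Y–Y connection might not carry over to a mouse. An engineered connexin can self-couple in oocytes while showing no detectable self-coupling in mammalian cells or animals. Preserving the ratios could give your model a spurious interneuron network and lead you to reject a good tool. Don't simply enter zero either, since this behaviour is known from just one variant.

Use the oocyte data for gating and rectification, and establish which connections exist as follows.

1. Express green and far-red fusions in separate HEK293FT populations and mix them. Test X and Y against themselves, each other, Cx36 and Cx43, with about six replicates apiece. Verify membrane localization so that negatives are interpretable.

2. Measure label transfer from internalized junctions by flow cytometry. Gate out doublets and compute 100 × dual-labelled cells / transfected cells. Run known incompatible pairs alongside. Background is typically a few percent, while docking labels roughly an eighth to a quarter of the cells.

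3. Record from about ten cell pairs per condition in a line lacking Cx43 and Cx45, which removes masking currents. Clamp both cells at −45 mV and step one from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs by rank-sum tests with multiple-comparison correction.

4. If X–Y conducts and both self-pairings are at background, simulate leakage from zero to its upper confidence limit, allowing for different expression in neurons. Keep the pair if that range is harmless. If unwanted coupling persists in mammalian cells, redesign.

5. Check physiology and behaviour in untreated, X–X, Y–Y and X–Y mice. Only X–Y should have an effect. If your model is sensitive to weak leakage, record directly from neighbouring interneurons, because indirect readouts can miss it.

List coassembly with native Cx36 as an open uncertainty, since these docking assays cannot exclude it.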